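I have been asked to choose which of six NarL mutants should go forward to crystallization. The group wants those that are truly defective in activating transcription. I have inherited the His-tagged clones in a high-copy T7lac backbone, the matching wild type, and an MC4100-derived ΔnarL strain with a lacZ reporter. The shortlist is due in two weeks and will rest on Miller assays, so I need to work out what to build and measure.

The backbone is high-copy T7lac, so it may give me adjustable NarL even though this strain lacks T7 polymerase. Recloning first could waste half my time. I'll transform directly, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and blot every construct at OD600 0.6 against total protein. Then I'll assay at doses that equalize NarL, with corresponding empty-vector controls. Only mutants that stay weak at matched abundance make my shortlist. Precedent is slim, so absent or unresponsive wild-type bands will send me back to cloning.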